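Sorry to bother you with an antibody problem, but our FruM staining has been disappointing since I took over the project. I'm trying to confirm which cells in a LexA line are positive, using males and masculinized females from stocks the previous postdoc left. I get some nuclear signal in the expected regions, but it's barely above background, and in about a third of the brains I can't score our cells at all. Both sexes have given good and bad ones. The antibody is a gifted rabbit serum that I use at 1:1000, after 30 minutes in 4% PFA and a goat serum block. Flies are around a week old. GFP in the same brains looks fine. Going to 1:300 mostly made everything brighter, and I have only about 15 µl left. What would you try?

I'd preadsorb the serum and shorten the fix. Everything brightening at 1:300 suggests background is the limit, and the variation between brains suggests uneven fixation or penetration, which GFP tolerates better.

1. Clean up the serum by rocking 2 µl at 1:100 overnight at 4°C with 30 to 50 fixed wild-type female brains, which lack FruM. Use the supernatant at a final 1:1000.
2. Fix for 20 minutes at room temperature in fresh, methanol-free 4% PFA. Dissect in cold buffer in small batches so timing stays consistent.
3. Improve penetration by removing tracheae, using 0.5% Triton and giving the primary two to three days at 4°C. Wash four times for 30 minutes, then use a highly cross-adsorbed far-red secondary to avoid autofluorescence.
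4. Try newly eclosed adults if your LexA is on by then, as FruM often stains better in young flies.

First compare untreated and preadsorbed serum at both fixation times, with five males and two ordinary females per condition. Pick whichever best separates male nuclei from female background. At 200 µl per tube, that uses under 1 µl of serum. Freeze the remaining stock in small aliquots.

If all four stay weak, the serum may have deteriorated, so request a fresh aliquot. Failing that, overlap with fruGAL4 is useful, though it reports transcription rather than FruM protein.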